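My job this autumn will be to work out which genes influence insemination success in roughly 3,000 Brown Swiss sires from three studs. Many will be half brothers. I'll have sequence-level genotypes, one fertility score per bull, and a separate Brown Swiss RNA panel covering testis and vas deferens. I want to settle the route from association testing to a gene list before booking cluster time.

Each bull inherits two haplotypes, and at some fertility loci in this breed he suffers mainly when both carry the unfavorable allele. Carriers look normal, so a regression on allele count loses power. Under Hardy-Weinberg proportions it retains about 2q/(1+q) of the chi-square for a fully recessive allele of frequency q, which is under a fifth at q = 0.1. I could miss a locus and never examine its genes.

Does it matter that my RNA models use dosage? Recessive statistics still yield candidates with them, probably because the same haplotype shifts splicing additively while hurting fertility mostly in homozygotes. So my starting plan is to compare both inputs.

First, I'll run the additive scan plus two recessive ones, accounting for kinship. The codes are 1/0/0 and 0/0/1 for reference homozygote, heterozygote and alternate homozygote. I need minor allele and tested homozygote frequencies above 0.5%.

Second, I'll merge the recessive scans by taking the smaller P value at each variant. I must flip the 1/0/0 effects so that everything points to the alternate allele.

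Third, both files go through S-PrediXcan with identical expression and splicing models for each tissue, filtered at zscore_pval < 0.05 and rho_avg > 0.1. Among Bonferroni-significant hits, I'll keep those with a prediction-performance P value below 0.05 divided by the hit count.

Fourth, both go through coloc.abf, within 5 Mb on either side of peaks reaching P < 5×10⁻⁸ in either scan. My cutoffs are PP.H4 > 0.8 and PP.H3 < 0.5. A locus may give several genes or none, and failure in one tissue won't cancel support in the other.

Fifth, any gene unique to recessive input means checking for miscalibrated P values. I'll simulate null traits that preserve the family structure, redo the first three steps, and switch to empirical thresholds if I find inflation. Even a clean result leaves me with candidates, since colocalization can't separate tightly linked variants.

I'll book enough time for both inputs and the simulations, and follow up the extra genes that get through.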